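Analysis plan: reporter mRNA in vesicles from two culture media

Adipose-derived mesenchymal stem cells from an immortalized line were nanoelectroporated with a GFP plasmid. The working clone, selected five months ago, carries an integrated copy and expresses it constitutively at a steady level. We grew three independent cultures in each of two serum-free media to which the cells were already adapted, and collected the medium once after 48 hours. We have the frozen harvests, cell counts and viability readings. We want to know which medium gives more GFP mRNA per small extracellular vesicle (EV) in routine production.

These samples form as cells release vesicles into the same medium for two days. Each harvest is a pool, and its copies per particle are an average over the vesicles remaining at collection.

Such an average can hide a short productive period when collection directly follows plasmid nanoelectroporation. EV mRNA can then peak at around 8 hours and fall quickly while expression and particle release remain high, so a long collection dilutes the well-loaded vesicles. That situation calls for measuring cargo and particles in short intervals from the pulse onward.

Our clone was porated five months ago and expresses an integrated gene steadily. The acute response to the pulse is long over, so there is no poration-driven peak to catch. The 48-hour pools represent routine production, and we will analyze them as usual.

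1. Confirm that viability is high and similar in both media, since dying cells shed RNA and debris.
2. Clear the debris and isolate small EVs from equal volumes by size exclusion. Process each unused medium as a blank.
3. Count particles, subtract the matching blank and correct for dilution to obtain the total, N.
4. Extract RNA and treat it with DNase. Measure total GFP copies, M, by RT-qPCR against a synthetic mRNA standard curve, including controls without reverse transcriptase.
5. Calculate M/N for each culture. Also report M and N per viable cell to distinguish loading from output.
6. Compare log-transformed M/N between media, using the independent culture as the unit. Report the fold difference and its 95% confidence interval, which may be wide with three cultures per group.
7. Check that the EVs contain full-length transcript and produce GFP in recipient cells.

The conclusion will apply to this clone under its normal 48-hour collection.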